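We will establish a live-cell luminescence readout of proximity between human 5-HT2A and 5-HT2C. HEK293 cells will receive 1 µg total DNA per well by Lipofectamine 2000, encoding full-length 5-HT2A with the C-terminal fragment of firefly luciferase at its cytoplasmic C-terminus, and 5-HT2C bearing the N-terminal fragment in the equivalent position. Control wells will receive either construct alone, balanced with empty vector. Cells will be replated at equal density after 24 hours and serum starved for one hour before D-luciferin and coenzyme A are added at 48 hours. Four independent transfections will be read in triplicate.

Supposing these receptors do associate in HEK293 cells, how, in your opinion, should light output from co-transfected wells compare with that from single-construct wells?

Firefly luciferase can be divided into two fragments, neither of which produces appreciable light alone. When their fusion partners hold them within a few nanometres of each other, they reassemble into an enzyme that oxidises D-luciferin using cellular ATP. Here both fragments sit on cytoplasmic receptor tails, so they are on the same side of the membrane and have access to each other and to ATP.

One might wonder whether such bulky additions would disturb receptor folding or G-protein coupling. Reduced coupling would matter if the readout depended on calcium or inositol phosphates, but this light comes directly from the reassembled enzyme and requires no receptor signalling. To erase the difference, the fusions would have to misfold badly enough to prevent expression or association. That is unlikely, since GPCRs generally tolerate C-terminal fusions as large as GFP or a whole luciferase, and both receptors retain their full sequences. A partial loss would only reduce the signal above a very low background.

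The comparison is also well balanced. Total DNA and cell density are matched, and each control lacks half of the enzyme. The triplicates should be averaged, giving four independent values per condition.

If the receptors associate, co-transfected wells should therefore be clearly brighter, probably by severalfold or more, with the exact margin depending on expression and fragment geometry. Both sets of single-construct wells should remain near background.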